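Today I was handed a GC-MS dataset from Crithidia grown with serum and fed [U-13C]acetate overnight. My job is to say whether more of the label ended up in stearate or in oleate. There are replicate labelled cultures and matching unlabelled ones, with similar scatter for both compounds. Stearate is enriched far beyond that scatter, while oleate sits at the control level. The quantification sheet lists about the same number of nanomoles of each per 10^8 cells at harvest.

My first reading is that stearate retained more label. Before writing that down, I should consider whether oleate could be hiding an equal amount. That happens when one pool is much larger, as total fatty acids often are beside sterols in serum-grown cells. Excess enrichment is incorporated tracer carbon divided by pool carbon, so a large denominator can push real incorporation into the natural 13C scatter. I would then want a 14C measurement.

Here the sheet gives equal amounts, and both compounds have eighteen carbons. The denominators match, whatever share came from serum. If oleate had retained as much tracer as stearate, it would show the same excess, and I would have seen it easily.

I will therefore do the usual analysis. I will subtract the matching control abundance from each compound, compare the excesses across replicates and report that stearate retained more acetate carbon. Oleate goes into the table as below detection, with its detection limit, since a little synthesis remains possible. This comparison needs no radiolabel experiment.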